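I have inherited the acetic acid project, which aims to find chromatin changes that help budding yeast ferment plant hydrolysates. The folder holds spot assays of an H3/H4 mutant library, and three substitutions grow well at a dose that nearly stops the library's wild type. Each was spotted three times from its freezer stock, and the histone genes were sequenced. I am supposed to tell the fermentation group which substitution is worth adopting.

I should remake all three alleles in a fresh haploid before recommending any. Three spottings tell me that each stock is tolerant, but a genome doubling or an unrelated mutation would repeat just as faithfully. However striking the tolerance looks, a rebuilt strain could lose it or turn out sick.

A plasmid shuffle in a host lacking both H3-H4 loci would give me an early look. Extra copies could mask the effect, though, so I couldn't drop a candidate on that basis.

Integration it is, then. I'll use a host with one locus intact and a different marker replacing the other, swap in each cassette, and verify marker exchange, junctions and sequence. Next I'll cross in the second deletion. The wild-type cassette gets identical treatment. I want several independent isolates, frozen early and spotted with and without acid.

Their DNA content needs checking against known haploids and diploids, as does any library stock I cross, because successful mating won't exclude a diploid. Until tolerance recurs and segregates with an allele, my report will say only that three library strains are tolerant.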